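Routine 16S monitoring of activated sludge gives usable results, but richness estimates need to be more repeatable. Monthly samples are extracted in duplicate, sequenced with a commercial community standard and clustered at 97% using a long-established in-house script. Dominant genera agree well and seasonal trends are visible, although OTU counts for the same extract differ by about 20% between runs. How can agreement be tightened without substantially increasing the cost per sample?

I would first compare runs at equal sequencing depth, then replace the clustering step with denoising. Observed OTU counts depend heavily on read number and on rare sequencing errors, both of which vary between runs while leaving dominant genera unchanged. Both fixes can be tested on your existing data.

Take the extracts sequenced more than once and repeatedly subsample them to a common depth, perhaps 20,000 to 30,000 reads, averaging the richness. If the gap largely closes, depth was the main cause. If it persists, and the runs with higher counts also show more spurious OTUs in the standard, errors or cross-talk are likelier.

Next, reprocess with DADA2, using identical trimming but learning errors separately for each run, then merge the tables and remove chimeras. You can cluster the variants at 97% to retain your usual resolution. If keeping the script matters, add a filter of one expected error per merged read, exclude singletons before clustering and check that chimeras are removed. If it uses QIIME 1 uclust, swap that step for UPARSE, which usually leaves far fewer spurious OTUs. Either way, process the archive the same way so that the change does not look like an ecological shift.

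Sludge has a long tail of real, rare organisms that are detected by chance, so also report richness above a fixed threshold, such as 0.05%. Try several cutoffs on your replicates and take the mildest that gives adequate agreement. Don't raise it just to get the standard's expected count, because its abundant members survive cutoffs that remove real sludge diversity. Shannon or inverse Simpson diversity will be steadier still. Avoid Chao1, which depends on singletons.

Finally, keep template input, polymerase and cycle number fixed, and include a frozen aliquot of one large sludge extract on every run. If your duplicate extractions agree well, it can replace one of them at no extra cost. Its variation tells you how large a monthly change must be before you believe it.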